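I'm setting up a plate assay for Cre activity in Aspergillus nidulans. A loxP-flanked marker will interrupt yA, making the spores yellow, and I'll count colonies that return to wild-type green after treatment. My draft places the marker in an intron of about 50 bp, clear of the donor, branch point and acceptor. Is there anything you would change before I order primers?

Using an intron assumes that splicing makes the leftover loxP harmless, but in one this short it can markedly weaken the gene despite intact splice signals. Real excisants could look insufficiently green and go uncounted. Instead, insert about 7 bp upstream of the start codon, deleting nothing and ensuring that the scar adds no start codon. The cassette can still switch colour off there, and recovery can be almost complete. Evidence is limited and labs disagree, so compare colour onset and intensity in several PCR-verified excisants and the wild type before counting.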